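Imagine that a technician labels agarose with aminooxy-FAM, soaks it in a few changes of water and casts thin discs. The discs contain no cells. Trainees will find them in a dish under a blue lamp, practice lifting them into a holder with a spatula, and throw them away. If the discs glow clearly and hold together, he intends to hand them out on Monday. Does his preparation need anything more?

A hasty review would send these discs back for solvent purification, spending about three days and over half a liter of acetone per 150 mg of agarose without improving the exercise.

The concern behind that verdict is real in other work. Covalently labeled agarose can still hold unbound FAM after weeks in occasionally changed water, and a pale wash does not rule that out. When a result depends on the fluorescence staying with the polymer, you bleach spots in the final gel and check that they stay dark.

Here the color only helps a trainee find a disc and pick it up. Nobody will measure its brightness or infer a boundary from it, and there are no cells to take up escaping dye. A disc that loses some fluorescence into the dish serves just as well, provided that it remains easy to see.

The technician is checking the two things that matter, which are visibility and strength. He should keep his water soak and hand out the discs as planned.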